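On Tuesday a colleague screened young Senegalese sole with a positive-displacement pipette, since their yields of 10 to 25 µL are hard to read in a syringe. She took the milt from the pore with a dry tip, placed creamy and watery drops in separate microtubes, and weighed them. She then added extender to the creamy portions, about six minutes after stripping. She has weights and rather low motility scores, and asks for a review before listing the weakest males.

Collecting dry, sorting and then diluting seems careful, but it leaves sperm sitting in urine throughout the weighing. Even creamy sole milt usually contains some, and it appears to trigger premature activation. Her scores may therefore reflect handling as well as the males, and the watery tubes probably held usable sperm. A pipette has the same problem as a dry syringe.

She should repeat the screen on rested fish with modified Leibovitz extender already in the tip. Four times the lowest expected yield is 40 µL. With no air gap at the opening, she should draw every drop straight into it, urine and all, and mix gently.

Measurement comes afterwards. The total minus 40 µL gives the milt volume, and she can then top up the extender to four times that volume. She should hold the tubes over ice and promptly score motility in triplicate, 30 seconds after seawater activation.

The evidence comes from syringes, so she can check the pipette version by collecting both ways from each male in alternating order.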